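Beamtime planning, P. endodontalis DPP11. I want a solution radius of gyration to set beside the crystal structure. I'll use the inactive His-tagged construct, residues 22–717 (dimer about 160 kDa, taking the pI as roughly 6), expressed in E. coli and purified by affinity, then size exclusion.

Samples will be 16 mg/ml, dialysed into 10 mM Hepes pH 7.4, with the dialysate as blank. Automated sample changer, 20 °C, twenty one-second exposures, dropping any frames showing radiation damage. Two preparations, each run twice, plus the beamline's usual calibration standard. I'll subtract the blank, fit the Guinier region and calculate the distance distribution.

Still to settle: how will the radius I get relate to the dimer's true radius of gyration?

I need the dimers to scatter independently, so I'll check their spacing. At 16 mg/ml I have about 100 µM dimer, putting centres roughly 25 nm apart for particles roughly 10 nm across. At pH 7.4 they should be negatively charged, and 10 mM Hepes without salt gives an ionic strength of only a few millimolar. The screening length is then roughly 5 nm or more, so neighbours will repel appreciably.

That depresses the lowest-angle intensity, with a correlation feature around 0.025 Å⁻¹, inside my likely Guinier range. Subtracting dialysate won't remove it, repeats will reproduce it, and the distance distribution will inherit it.

Could aggregation push the radius upwards instead? It could, but size exclusion, charge repulsion and discarding damaged frames all make it unlikely to dominate.

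I therefore expect an apparent radius smaller than the true one, quite possibly by tens of percent, which could falsely suggest compaction relative to the crystal. I'll add about 150 mM NaCl before dialysis, measure a series at roughly 1, 2, 4 and 8 mg/ml, and extrapolate to zero concentration. Alternatively, I can use SEC-SAXS in that salted buffer.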